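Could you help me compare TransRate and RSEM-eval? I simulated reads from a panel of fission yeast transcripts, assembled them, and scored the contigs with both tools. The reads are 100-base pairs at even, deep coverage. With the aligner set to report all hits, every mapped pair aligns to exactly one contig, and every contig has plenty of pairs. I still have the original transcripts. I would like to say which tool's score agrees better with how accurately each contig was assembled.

The useful detail is that each mapped pair has only one possible home, even with all hits reported. Comparisons like yours become awkward when contigs share reads. The scorers can then hand everything to a longer contig, leaving an accurate, contained one with a bottom score, and a mass of those can determine which tool correlates better. That calls for reporting results with and without the bottom-scored rows. Your contigs do not compete for reads and all have support, so one ordinary comparison is appropriate.

1. Align the contigs and original transcripts in both directions, and keep the reciprocal best matches. Give the number of unmatched contigs separately, since failing to find a partner does not show that a sequence is incorrect.
2. For each match, divide the correct bases by contig length to get P, and by transcript length to get R. Your accuracy measure is F = 2PR/(P + R).
3. Draw a scatterplot of each score against F, as you would before any correlation. Keep the low scorers in. They have not lost reads to a rival, so how the tools rank them is part of what you are testing.
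4. Calculate one Spearman correlation per tool over the same complete set of matched contigs. Use the raw scores, including any negative ones, and average the ranks of ties.
5. Resample the matched contigs with replacement, keeping each contig's accuracy and two scores together. Recalculate the difference between the correlations each time, and take the 2.5th and 97.5th percentiles as a 95% interval.
6. Write up the contig count, both correlations, their difference and its interval.

If the interval excludes zero, you can say that the leading tool tracks accuracy better in this assembly. If it spans zero, say that these data do not clearly separate them. Keep the claim to your yeast panel, since an assembly full of overlapping isoforms could behave differently.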